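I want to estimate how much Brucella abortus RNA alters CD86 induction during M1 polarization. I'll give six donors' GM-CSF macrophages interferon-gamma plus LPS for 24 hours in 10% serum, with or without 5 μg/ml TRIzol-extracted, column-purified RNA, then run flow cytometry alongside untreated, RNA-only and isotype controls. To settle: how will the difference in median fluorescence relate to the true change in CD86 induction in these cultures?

Let's start with what surface staining assumes. It grew up on blood lymphocytes, which are already in suspension, have little autofluorescence and mostly bind little antibody nonspecifically. Our macrophages are adherent, autofluorescent and rich in Fc receptors, so we should check whether those differences separate the arms.

Take background first. Interferon-gamma raises CD64, and RNA could alter that or the autofluorescence. To mimic a CD86 change, the background would have to shift by a sizeable part of the difference we measure. CD86 is normally bright on these activated cells, staining in serum or Fc block limits receptor binding, and isotypes for each condition let us see and subtract what remains. That should be a small correction.

Next we have to lift the cells. Harvesting could lose some cells or surface protein, but both stimulated arms receive the same interferon-gamma, LPS and handling. RNA would have to change recovery substantially and selectively to move the median much, and we have little reason to expect that with gentle detachment and a live-cell gate.

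We might also worry that serum nucleases degrade the RNA. That could change how much biological effect we get, but the antibody would still report whatever CD86 these cultures actually express.

So we should expect the background-corrected, within-donor difference in median fluorescence to track the true change in surface CD86 induction, in direction and approximately in proportion. We can express it relative to each donor's induction over untreated cells, with the RNA-only arm showing any effect on baseline.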